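A plant biologist would naturally harvest an engineered leaf when its introduced genes are most active, three to five days after delivery. Yet the bioplastic PHB builds up so slowly that working constructs can look dead then. A second delivery and a harvest on day thirteen reveal it. A timetable suited to a quick process can hide a slower one.

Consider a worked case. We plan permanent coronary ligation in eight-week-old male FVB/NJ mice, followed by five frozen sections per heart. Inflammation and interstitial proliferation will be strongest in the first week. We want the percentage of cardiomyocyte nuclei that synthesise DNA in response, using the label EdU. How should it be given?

The early burst in neighbouring cells invites us to label then, much as peak gene expression invites a harvest. But anything still waiting to begin would be scored as unresponsive. Cardiomyocytes, like the polymer, are the latecomers, and their response would be underestimated. There is one difference: polymer accumulates, whereas EdU marks only cells replicating shortly after a dose. The injections must therefore move along with the harvest.

In these mice, for unknown reasons, cardiomyocyte DNA synthesis peaks around days 12–15, and first-week labelling catches a tenth as much or less. Inject 200 µg EdU intraperitoneally daily on days 12–15 and harvest on day 17. Even then, expect only about 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei to label. For 20% counting error, score roughly 5,500 and 1,300 nuclei respectively.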